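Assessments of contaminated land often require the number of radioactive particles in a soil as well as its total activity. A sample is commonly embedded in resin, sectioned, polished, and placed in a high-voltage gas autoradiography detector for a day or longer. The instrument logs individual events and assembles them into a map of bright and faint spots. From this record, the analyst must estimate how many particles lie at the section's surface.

Plot each spot's counts against time before accepting it as a particle. Divide the entire acquisition into about 25 equal bins and display the fraction of the spot's events in each. Long-lived sources remain level within counting noise. Surface air pockets tend to strengthen for several hours and then hold steady, whereas dust and electronic discharges weaken. Either artifact may also be erratic. Short-lived nuclides decline too, but exponentially, as their half-lives dictate. A level trace containing few events establishes nothing.

This step is necessary because nonradioactive spots can look just like grains on the finished map, inflating a simple count. Neither brightness nor energy spectra distinguish them dependably, and air pockets follow the section when it is moved.

Pockets matter chiefly in sections thicker than about 100 µm, so polish below that where possible and blow away dust. Inspect suspect positions for voids by electron microscopy, and confirm steady sources by elemental mapping. State the thickness, and give steady sources, probable artifacts, and unresolved spots their own totals.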